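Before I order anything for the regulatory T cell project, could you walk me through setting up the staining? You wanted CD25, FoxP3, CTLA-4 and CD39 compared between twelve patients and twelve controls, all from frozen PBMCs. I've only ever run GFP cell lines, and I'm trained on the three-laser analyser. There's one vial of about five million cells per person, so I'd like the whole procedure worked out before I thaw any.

Rehearse on spare frozen healthy PBMCs first, titrating every antibody. Assuming violet, blue and red lasers, I'd order CD3 FITC, CD4 PerCP-Cy5.5, CD25 BV421, CD127 BV605, CD39 PE-Cy7, CTLA-4 PE and FoxP3 Alexa Fluor 647 (clone 259D or 236A/E7), after checking your filters. Add near-infrared fixable viability dye, Fc block, Brilliant stain buffer, compensation beads and a FoxP3 buffer kit.

Thaw quickly into warm medium with DNase, wash and rest for two hours. Take one to two million cells, stain for viability in PBS for 15 minutes, wash, block and surface stain for 30 minutes at 4°C. Wash, fix for 30 to 45 minutes, then stain FoxP3 and CTLA-4 (which is mostly intracellular) in permeabilisation buffer for 45 minutes. Wash twice, keeping everything dark.

Unlike GFP alone, this needs single-colour compensation controls, using partly heat-killed cells for the viability dye. Set gates with fluorescence-minus-one controls for your four markers. Gate live, single CD3 and CD4 positive lymphocytes, then CD25 high, CD127 low, FoxP3 positive cells, usually around 5% of CD4s. Aim for 100,000 CD4 events and compare percentages and median intensities.

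Run batches of three patients and three controls with fixed settings and an aliquot of one reference donor each time. Expect CD39 to vary widely even among controls, as it is strongly genetically determined.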